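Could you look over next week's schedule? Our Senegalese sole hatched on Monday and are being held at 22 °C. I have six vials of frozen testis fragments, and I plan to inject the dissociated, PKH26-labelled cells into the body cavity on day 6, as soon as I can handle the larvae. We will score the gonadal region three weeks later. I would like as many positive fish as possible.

Move the injections to the onset of metamorphosis, around day 10 at your temperature. Check daily from day 8, and pick larvae near 5.2 mm, accepting early eye migration but avoiding settled fish. About a quarter should incorporate cells. Despite their immature immunity, day 6 larvae are likely to give less than half that rate, possibly because the gonad is not yet receptive. Waiting until metamorphosis ends is similarly costly. The exact best day is uncertain, so record each batch's stage and score the batches separately.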